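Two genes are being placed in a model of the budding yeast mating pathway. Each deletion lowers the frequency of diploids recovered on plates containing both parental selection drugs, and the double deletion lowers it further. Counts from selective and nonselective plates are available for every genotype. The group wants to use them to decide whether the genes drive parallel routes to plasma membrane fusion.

Every colony represents a fusion followed by successful growth. With equal pairing, recovery relative to wild type is therefore R = F × G, where F is relative fusion and G is relative outgrowth. A membrane defect and a nuclear fusion defect can multiply, mimicking parallel routes, since sharing both markers does not ensure growth.

For each genotype, label one parent's cytoplasm and score the fraction of mating pairs sharing fluorescence. Normalize to wild type for F, then estimate G as R/F. Build the membrane model from F, and check inferred growth failures by following zygotes.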